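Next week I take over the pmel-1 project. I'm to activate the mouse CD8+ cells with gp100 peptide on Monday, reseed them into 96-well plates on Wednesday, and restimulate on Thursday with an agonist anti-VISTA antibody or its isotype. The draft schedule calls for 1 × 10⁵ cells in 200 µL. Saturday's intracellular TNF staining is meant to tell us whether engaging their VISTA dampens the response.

Wednesday is the step I have to change. The draft works out to 5 × 10⁵/mL, and activated mouse CD8+ cells in these plates lose surface VISTA within 24 hours once diluted under roughly 3 × 10⁶/mL. I'd be adding the agonist after its target had disappeared. Kept dense, the cells stay positive for at least 72 hours.

On Wednesday I'll seed 3 × 10⁶ live cells/mL, with some of their existing medium included. At 200 µL that means 6 × 10⁵ per well, six times the draft, so Monday's preparation has to grow accordingly. The best volume isn't settled, and I'll keep an eye on viability and yellowing.

If the wells need feeding, I'll swap only part of the medium. Density might work through conditioning or low oxygen, though neither is proven, and in that case a wash could cost me VISTA even at the right cell count. Each feed or wash gets a stain the following day.

On Thursday, before dosing, I'll run VISTA, a viability dye and an isotype control on the cytometer. If there's no signal, I'll stop and go through the staining, the peptide activation and any earlier splits. Otherwise both arms start at the same high density and remain there.

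On Saturday I'll stain spare untreated wells. Unchanged TNF only counts against the antibody if those cells still carry VISTA.

What if I'm short of cells? I could dilute at the last minute and shorten the assay, but there's no established safe window. Before relying on a thinner culture or different plate, I'd divide one positive batch, keeping a reference at 3 × 10⁶/mL in its own medium in 96-well plates. I'd compare background-subtracted intensity at 24 hours and at the endpoint. Matching a clearly positive reference would permit the change, dimmer cells would rule it out, and a fading reference would mean troubleshooting as on Thursday. None of that would tell me why VISTA falls.

For this first run, I'll drop antibody doses before I drop density.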